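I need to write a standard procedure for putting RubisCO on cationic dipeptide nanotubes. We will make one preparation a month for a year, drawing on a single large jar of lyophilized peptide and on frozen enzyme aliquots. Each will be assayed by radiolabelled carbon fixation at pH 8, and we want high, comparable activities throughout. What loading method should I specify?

One jar guarantees the same chemical every month, but a substance that assembles spontaneously may not stay in the same physical state. If its free and assembled forms treat a protein differently, any procedure that leaves their ratio to chance will give wandering results.

Your peptide can form nanotubes even as a stored powder. RubisCO tolerates those tubes and sticks to them readily, but the unassembled peptide inhibits it. Were you to add powder directly to enzyme, early preparations would probably be weak and later ones might improve unpredictably. You could spend months investigating the enzyme aliquots, because a purity check on the peptide would show no change.

Specify deliberate assembly followed by monomer removal, with enzyme added at the end. Every month, whatever the powder's age, make it up to 15 mM in enzyme-free buffer, sonicate briefly, and hold it at room temperature for three days. Sediment at about 400,000 g for one hour at 4 °C and discard all the supernatant. Resuspend in fresh buffer, and incubate 0.8 mg/mL scaffold with a fixed RubisCO concentration, no more than 1 mg/mL, for 18 hours at 4 °C. Pellet and resuspend again for the assay.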